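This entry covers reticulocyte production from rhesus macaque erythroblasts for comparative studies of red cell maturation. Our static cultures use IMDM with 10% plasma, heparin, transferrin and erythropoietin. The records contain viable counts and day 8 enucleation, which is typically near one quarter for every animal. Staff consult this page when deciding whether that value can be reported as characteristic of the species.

1. Split three or more animals' cells between IMDM and human plasma-like medium (HPLM). IMDM can roughly halve human day 8 enucleation despite added plasma; whether macaque cells respond likewise needs checking.
2. Give both 2% serum, 3 U/mL erythropoietin and 500 µg/mL holo-transferrin, which suffice for human cells in HPLM. Match density and feeding to isolate the base.
3. Compare day 8 viable count × enucleated fraction ÷ number seeded, because cell numbers may also improve.
4. State the medium and day with every rate, since an apparent species trait may reflect culture conditions.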